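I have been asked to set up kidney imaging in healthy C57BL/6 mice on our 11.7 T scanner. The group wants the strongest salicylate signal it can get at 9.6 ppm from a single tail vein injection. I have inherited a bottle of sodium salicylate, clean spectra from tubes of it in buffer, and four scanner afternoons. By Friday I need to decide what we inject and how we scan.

The tubes tell me what is detectable, but nothing about what reaches a kidney. I should try aspirin DL-lysine. It is silent until deacetylation exposes the phenolic proton, yet blood and liver esterases do that within minutes. I can expect a faster rise and roughly triple the kidney contrast of equimolar sodium salicylate, apparently through better delivery.

I will dissolve it fresh in sterile water at 300 mM, about 98 mg/mL. A 100 µL intravenous bolus is roughly 240 mg/kg of aspirin, so tolerability comes first.

After a B0 map, unsaturated references (M0) and baselines, I will inject and alternate ±9.6 ppm for 60–70 minutes, using 6 µT for 3 seconds and a 10-second repetition time. Both agents peak around 30–40 minutes, so a quick look would hide the difference. From the saturated signal Mz, I will calculate ST = 1 − Mz(+9.6 ppm)/M0 and subtract the baseline mean.

The ratio rests on little evidence, so some mice will get matched sodium salicylate before I commit.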